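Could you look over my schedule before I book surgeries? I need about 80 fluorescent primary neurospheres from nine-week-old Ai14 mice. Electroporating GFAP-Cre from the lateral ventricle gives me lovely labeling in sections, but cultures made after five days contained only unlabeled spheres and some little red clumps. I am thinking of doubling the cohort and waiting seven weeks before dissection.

Adult ventricular electroporation mostly labels the ependymal layer and essentially misses the cells that make spheres, even with a GFAP promoter and an eight-week wait. Your clumps are probably transient clusters that stop at 5-10 cells, so more mice and more time are unlikely to help.

Cross Ai14 to GFAP-CreERT2 and induce with tamoxifen, accepting some labeling of deeper astrocytes. Start with about three mice, count only spheres above a preset size, and confirm that they passage. Then divide 80 by the red spheres obtained per mouse to size your cohort.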